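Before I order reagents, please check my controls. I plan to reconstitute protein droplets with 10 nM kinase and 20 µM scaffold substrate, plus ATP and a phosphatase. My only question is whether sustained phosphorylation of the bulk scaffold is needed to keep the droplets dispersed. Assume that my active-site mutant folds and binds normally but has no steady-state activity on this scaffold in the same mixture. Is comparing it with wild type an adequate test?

Yes, that comparison answers your question. A "dead" kinase can mislead when a single ATP cleavage could accomplish the job, as in an assembly step with one enzyme on each particle. Steady-state assays can miss that event if the products stay bound, and you would then need to count total ADP under single-turnover conditions.

Your mixture contains 2,000 scaffold molecules per kinase, and you are asking about continued modification of that pool. Even if every mutant molecule split one ATP and transferred the phosphate, it would mark only 0.05% of the scaffold. Steady-state activity is therefore the relevant property, and your mutant lacks it.

Set up matched reactions with wild type, mutant and no kinase. Keep ATP supplied, follow the droplets by microscopy, and confirm scaffold phosphorylation on a gel at the same times. Dispersal with wild type alone supports a need for sustained phosphorylation, whereas equal dispersal with the mutant shows that it is unnecessary under these conditions. Order the reagents and use the mutant as planned.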